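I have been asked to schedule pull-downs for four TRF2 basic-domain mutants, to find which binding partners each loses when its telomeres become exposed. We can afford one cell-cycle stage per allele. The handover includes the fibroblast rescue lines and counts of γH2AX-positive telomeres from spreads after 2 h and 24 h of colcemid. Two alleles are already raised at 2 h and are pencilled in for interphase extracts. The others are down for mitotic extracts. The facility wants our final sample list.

I should score untreated interphase nuclei for all four alleles before committing to any extracts. The pencilled assignments assume that foci at 2 h predate mitosis. That holds when mitotic deprotection takes about four hours, but a single change in TRF2 can apparently bring it forward. All of the early excess might be mitotic, and I would be looking for lost partners at a stage when protection is intact.

First, I need control cells, knockdown plus vector, wild-type rescue and each mutant rescue growing together. From each I will fix untreated cells and prepare spreads after 2 h and 24 h of 100 ng/mL colcemid. I will score 45 nuclei, 15 early metaphases and 30 late metaphases in each of three biological replicates.

Next, I will check that knockdown increases nuclear telomere foci and that wild-type rescue suppresses them. Without that, normal-looking mutant nuclei tell me nothing.

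Then I will calculate mean mutant foci minus mean wild-type rescue foci for each assay and replicate. I won't subtract across nuclei and spreads, because detection and sister-telomere resolution differ.

The three excesses will decide the list. An allele with a nuclear excess gets interphase extracts, although it could have a mitotic defect too. One with normal nuclei and a 2 h excess gets briefly arrested mitotic cells, since that pattern indicates accelerated deprotection. Its 24 h minus 2 h value would understate its mitotic damage. One raised only at 24 h gets a prolonged arrest.

I will also compare the late counts with control cells. Overexpressed wild-type TRF2 suppresses foci even then, so a mutant above the rescue may just permit the normal response.

The evidence for early onset comes from fixed cells expressing ectopic Ser62 mutants, and unstaged nuclei could hide a short late-G2 defect. As that would change my harvest, I will score G2 cells and add shorter arrests for any apparently accelerated allele. For now, both early alleles stay unassigned.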